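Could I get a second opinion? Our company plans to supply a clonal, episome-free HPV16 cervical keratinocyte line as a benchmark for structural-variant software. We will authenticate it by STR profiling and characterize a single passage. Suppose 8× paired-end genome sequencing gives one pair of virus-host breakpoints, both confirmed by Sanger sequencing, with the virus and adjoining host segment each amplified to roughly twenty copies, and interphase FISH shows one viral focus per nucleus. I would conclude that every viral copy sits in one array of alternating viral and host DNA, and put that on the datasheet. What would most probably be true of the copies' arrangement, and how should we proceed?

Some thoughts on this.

Similar amplification of virus and adjoining host DNA, with one junction pair, suggests that they were amplified together. Your datasheet would go further and specify the order of every copy, so I want to see whether anything measured establishes that.

At 8×, a single-copy junction gets only about fourfold coverage in a diploid genome, and FISH could miss a small second insertion. That is possible, though nothing points to it. Circular virus-host DNA would give the same junctions as a tandem array, and the absence of purely viral episomes does not exclude it. However, circles would usually produce several foci varying between nuclei, so a consistent single focus favors one chromosomal site.

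The order within that site is less secure. Sanger sequencing shows that two junctions exist, while depth gives only totals. Twenty viral and twenty host copies could alternate regularly, or could be distributed among units containing several viral genomes, repeated host segments or deletions. A head-to-tail join between complete viral genomes reads just like the normal circular HPV sequence, so it creates no new virus-host breakpoint. Different units can also reuse the same junctions, and short reads cannot place them in order. Neither STR profiling nor interphase FISH would notice. For a benchmark this matters, because software that correctly found an irregularity would be marked wrong.

My expectation is one chromosomal locus containing most or all copies, with a substantial risk that its units are mixed and rearranged. I am fairly confident about the location, but would not certify strict alternation.

Before making that claim, obtain deep, ultralong-read sequence from the passage you will supply, and use metaphase FISH to confirm chromosomal residence. Until then, list the two junctions, approximate copy numbers and single focus, and mark the internal arrangement as unresolved and excluded from scoring.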